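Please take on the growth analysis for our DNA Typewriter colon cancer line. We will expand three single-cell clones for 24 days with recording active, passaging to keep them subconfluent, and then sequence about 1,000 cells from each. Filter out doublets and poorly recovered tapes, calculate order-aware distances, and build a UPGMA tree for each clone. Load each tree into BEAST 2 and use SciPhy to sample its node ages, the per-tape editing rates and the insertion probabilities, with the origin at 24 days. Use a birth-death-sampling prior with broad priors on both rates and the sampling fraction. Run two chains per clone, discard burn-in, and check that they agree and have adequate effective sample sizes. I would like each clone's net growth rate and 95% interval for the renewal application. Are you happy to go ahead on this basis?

My first worry is whether growth can be identified at all, since birth, death and sampling fraction trade off against one another. But the requested quantity is birth minus death, which the branching times can constrain even when the individual rates are loose, and the 24-day origin supplies the timescale. Broad priors therefore seem acceptable.

Passaging discards cells, which the model doesn't explicitly describe. However, most branching among 1,000 sampled cells should predate the first substantial split, so random thinning afterwards should act mainly like a lower sampling fraction. Tape saturation could blur late events, but SciPhy models the filling of sites, and that should largely appear as uncertainty. The estimate will mostly reflect early expansion in any case.

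What bothers me more is that the plan samples node ages while leaving the UPGMA topology fixed. Cells can acquire identical insertions independently, some tapes will be missing, and many divisions leave no distinguishing edit. UPGMA nevertheless returns one fully resolved tree, with some joins arbitrary or wrong. SciPhy would then have to fit ages around those joins, explaining misplaced shared edits as separate events. That risks shifting the very branching times that determine growth, while leaving uncertainty about relationships out of the interval. I can't tell how large the bias would be. Two chains could agree, with excellent effective sample sizes, because both are conditioned on the same mistakes.

Searching topologies for 1,000 cells could mix very slowly, whereas a few hundred randomly chosen cells should retain much of the early branching and be more tractable.

I'll go ahead, but with UPGMA only as the starting tree and topology moves enabled, using a random 300 filtered cells per clone. I'll keep the planned priors and convergence checks, and give the renewal the net growth rates and 95% credible intervals from those runs.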